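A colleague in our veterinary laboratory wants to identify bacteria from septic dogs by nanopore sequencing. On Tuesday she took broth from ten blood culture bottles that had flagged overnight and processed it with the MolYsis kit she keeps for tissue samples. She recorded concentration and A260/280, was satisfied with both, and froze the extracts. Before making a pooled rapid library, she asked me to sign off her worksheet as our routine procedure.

Most people would begin as she did, by removing the animal's DNA. However, bacteria have multiplied so much by flagging that their DNA usually dominates. With a host fraction h, perfect depletion multiplies microbial yield by 1/(1−h), only about 1.6-fold for human bottles. Meanwhile, depleted extracts can be dirty enough to destroy pores quickly, even with a normal A260/280.

I asked her to read A260/230 on the frozen tubes and to rewrite the worksheet. She should put 1–1.5 mL of untreated, freshly flagged broth through the QIAamp BiOstic Bacteremia kit, which removes inhibitors. Any extract below 2.2 for A260/230 or 1.8 for A260/280 needs a 1.8× AMPure XP cleanup and another reading. Only passing extracts join the pool, at 200 ng each. Beads may not save her existing preparations. Dog reads can be discarded afterward by mapping to the canine genome.

This advice rests on limited experience with human cultures, so she should first check host fraction and pore survival on a few canine bottles.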